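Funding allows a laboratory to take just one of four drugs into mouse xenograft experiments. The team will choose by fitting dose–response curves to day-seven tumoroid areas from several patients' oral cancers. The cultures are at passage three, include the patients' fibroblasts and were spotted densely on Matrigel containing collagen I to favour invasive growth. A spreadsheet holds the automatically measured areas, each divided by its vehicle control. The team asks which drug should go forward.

**1. Can the winner be chosen from this spreadsheet?**

It cannot be chosen reliably. Fibroblasts contract collagen-containing gels, often destroying them from about the fifth day, so the areas may reflect pulling as well as growth. Dividing by vehicle values does not cancel this, because drugs can alter the pulling too. A compound that disables fibroblasts could even leave larger tumoroids than the contracted controls and be wrongly discarded.

**2. How should the team obtain areas worth fitting?**

They should rerun the screen on collagen-free Matrigel and let the medium provoke invasion. Merely reducing the collagen is a gamble, as no harmless level has been established.

First, they expand cancer-associated fibroblasts, favouring myofibroblastic ones close to passage four, in DMEM/F12 plus 10% fetal bovine serum until 80–90% confluent. They clear the spent medium by centrifugation and 0.22 µm filtration, and bank one pooled lot at −80°C for the whole screen. For use, they blend it with an equal volume of complete Endothelial Cell Growth Medium 2.

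Next, they let 30 µL of 4 mg/mL Matrigel set for two hours in each well of a 96-well imaging plate. They deposit 5,000 cells in 5 µL as one spot on the surface, feed with the blend and apply the dose series. Replacing the medium at intervals of two to three days is a plausible but unproven schedule.

**3. What must be checked before a drug is selected?**

Only a handful of patient cultures support these conditions, so every isolate needs untreated wells followed to day seven. The team should look for gel pulling away and for fibroblasts colonising the plate bottom. They should confirm both populations with E-cadherin and vimentin, remembering that double-positive cells may be tumour cells undergoing partial epithelial–mesenchymal transition. For isolates that pass, they can fit curves to area, examine perimeter²/(4π × area) as a measure of irregular outgrowth, and favour the drug that acts most consistently across patients.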